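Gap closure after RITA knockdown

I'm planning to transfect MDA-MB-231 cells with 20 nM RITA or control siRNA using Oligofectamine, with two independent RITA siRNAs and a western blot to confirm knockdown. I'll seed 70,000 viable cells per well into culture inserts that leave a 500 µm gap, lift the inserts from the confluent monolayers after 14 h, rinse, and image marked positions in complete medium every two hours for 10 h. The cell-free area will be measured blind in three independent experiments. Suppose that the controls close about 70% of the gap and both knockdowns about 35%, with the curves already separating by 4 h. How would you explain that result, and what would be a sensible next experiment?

Let's turn the percentages into speeds. Controls cover 350 µm between two edges in 10 h, or about 18 µm per hour per edge, while the knockdowns manage about 9. What else could halve that advance?

We might have fewer cells, through slower division or death. MDA-MB-231 cells double in roughly 25–35 h, so even a complete arrest costs only about 10% in relative cell number by 4 h and 20–25% by 10 h. We also start with equal viable numbers and confluent monolayers. Growth could contribute a little, but it is a poor explanation for an early, twofold difference. Death on the necessary scale should show up as rounding and holes in our images.

Then we have the transfection. Oligofectamine and siRNA can stress cells, but the control receives both at the same dose. A sequence-specific off-target effect wouldn't cancel, yet two independent sequences giving the same result make that unlikely.

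What about the handling? Lifting the insert and rinsing could strip weakly attached knockdown cells, and the uncovered surface has little deposited matrix. However, all groups meet the same surface and serum, and our first images reveal any torn edges or unequal starting gaps. With intact monolayers, difficulty gripping that surface would be part of the motility phenotype.

Our best explanation is therefore that RITA is needed for efficient migration of these cells, with depletion roughly halving their advance. Next we should track sparsely plated cells by time-lapse, comparing control, knockdown and knockdown rescued with siRNA-resistant RITA near endogenous levels. That separates speed from directional persistence, confirms specificity and lets us count divisions and deaths directly. Since RITA associates with tubulin, altered microtubule dynamics and slower focal adhesion turnover are sensible mechanisms to test afterwards, for example by live paxillin imaging.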